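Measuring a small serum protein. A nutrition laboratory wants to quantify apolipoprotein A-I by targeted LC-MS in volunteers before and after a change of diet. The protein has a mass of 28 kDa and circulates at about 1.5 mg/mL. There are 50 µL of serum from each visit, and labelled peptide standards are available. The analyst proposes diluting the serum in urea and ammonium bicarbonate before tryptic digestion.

The proposed preparation is appropriate. Buffered urea causes trouble when a small, scarce protein must first be separated from albumin by acetonitrile precipitation. Salt can then send the target into the pellet, and urea may keep albumin dissolved, which is why that procedure uses plain water and 60% solvent. At 1.5 mg/mL, however, apolipoprotein A-I is itself among the most abundant serum proteins. Its peptides are readily measured in a whole-serum digest, so there is no precipitation for the buffer to disturb.

Denature a small aliquot in 8 M urea with 50 mM ammonium bicarbonate, then reduce and alkylate as usual, avoiding high temperatures that promote carbamylation. Dilute with bicarbonate until the urea is below 1 M, add the labelled peptides, and digest with trypsin overnight at 37 °C. Acidify, desalt and inject the digest.

Calculate concentrations from light-to-heavy peak area ratios against serum calibrators, and use a digestion time course to confirm that peptide release is consistent. Process both visits from each volunteer together and compare the paired values.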